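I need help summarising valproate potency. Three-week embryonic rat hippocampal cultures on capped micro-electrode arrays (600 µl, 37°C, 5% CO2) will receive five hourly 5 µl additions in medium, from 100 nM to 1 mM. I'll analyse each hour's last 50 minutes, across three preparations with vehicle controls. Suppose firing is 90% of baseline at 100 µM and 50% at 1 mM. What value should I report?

Potency here is best expressed as the concentration that halves baseline firing. Your data reach that level at 1 mM, with only a 10% reduction at 100 µM.

Because dose rises with the number of additions, it is reasonable to ask whether pipetting damage could mimic inhibition. However, each addition is under 1% of the well volume, and all five total only about 4%. They are made in medium, 1 mM sodium valproate adds only about 2 mOsm/L, and the caps limit evaporation. These disturbances are far too small to kill enough neurons to halve firing, and your vehicle wells receive the same handling.

With tenfold dose steps and the halfway point at the highest dose, an approximate value is more appropriate than a precise curve fit. Report an IC50 of about 1 mM for acute suppression of firing, defined as a 50% reduction from baseline and reached at the highest concentration tested.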